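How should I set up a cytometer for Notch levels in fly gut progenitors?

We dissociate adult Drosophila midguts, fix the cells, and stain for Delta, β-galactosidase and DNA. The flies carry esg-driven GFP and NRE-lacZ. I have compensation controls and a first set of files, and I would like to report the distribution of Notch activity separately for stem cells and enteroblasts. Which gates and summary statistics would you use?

Change the reporter to E(spl)mβ-lacZ before collecting more files. NRE-lacZ, also called Su(H)GBE-lacZ, leaves stem cells at background despite their weak Notch activity. Their histogram would mostly show noise, and extra detector gain would amplify that too. The mβ reporter generally reveals them alongside much brighter enteroblasts.

Gate single, small GFP-positive cells, then divide them into Delta-positive stem cells and Delta-negative enteroblasts. Check that Delta staining survives dissociation. Leave β-galactosidase out of the gating, since both populations express it, and keep both on scale.

From each event's fluorescence, subtract the median of reporter-free cells in the same gate. Show the whole distribution and each preparation's median.

Also run reporter flies expressing Notch RNAi through esg-Gal4 with temperature-sensitive Gal80, shifted as adults from 18°C to 29°C for up to a week. Compare them with flies of equal reporter dosage and temperature history. Their stem cell signal should drop towards background.

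Support for this reporter is qualitative, so verify the separation on your cytometer and avoid interpreting fluorescence ratios as activity ratios.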